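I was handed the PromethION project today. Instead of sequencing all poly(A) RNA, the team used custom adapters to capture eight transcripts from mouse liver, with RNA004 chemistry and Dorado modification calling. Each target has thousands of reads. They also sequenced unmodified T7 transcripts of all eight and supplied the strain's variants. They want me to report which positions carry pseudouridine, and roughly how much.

My habit would be to demand U-to-C miscalls and add those reads to the modified total, but both moves would be wrong here. RNA004 basecalling often leaves real pseudouridines with hardly any mismatch, and neither targeting nor extra depth restores it. The C reads I do see could be variants or misalignments.

So I will drop variant positions and use only reference-matching reads classified as modified or canonical, requiring at least 20. The T7 transcripts, processed with the same model and thresholds, will give me a false-positive rate for each centred 9-mer. My score is the modified share of those reads minus that rate. I will keep and rank scores from 20% upward.

I need to flag poorly covered positions, low-complexity stretches and calls within five bases of another putative modification. Any strong mismatch without Dorado signal gets separate testing. Depth cannot remove systematic error, so high confidence must wait for independent liver evidence.

Other groups' findings are mixed, and partial occupancies may be inaccurate. I will check our key contexts using modified and unmodified oligos, alone and mixed.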